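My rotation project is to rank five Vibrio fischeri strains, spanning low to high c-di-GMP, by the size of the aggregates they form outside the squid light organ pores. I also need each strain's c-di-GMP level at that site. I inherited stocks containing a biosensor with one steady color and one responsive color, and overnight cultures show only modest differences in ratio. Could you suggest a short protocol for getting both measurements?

The sensor may disperse aggregates in whichever strain induces it most, spoiling both measurements even when culture ratios differ little. The evidence is sparse, so build in this check.

1. Prepare a sensor-free, constitutive GFP counterpart of every stock.
2. Put each version into its own animals at equal doses, and image after three hours.
3. Rank sizes using only GFP animals, keeping zeros.
4. Compare aggregate area, number and tightness between counterparts, starting at the highest ratio.
5. Accept host sensor readings only where counterparts match, and list the others as not reliably measured.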